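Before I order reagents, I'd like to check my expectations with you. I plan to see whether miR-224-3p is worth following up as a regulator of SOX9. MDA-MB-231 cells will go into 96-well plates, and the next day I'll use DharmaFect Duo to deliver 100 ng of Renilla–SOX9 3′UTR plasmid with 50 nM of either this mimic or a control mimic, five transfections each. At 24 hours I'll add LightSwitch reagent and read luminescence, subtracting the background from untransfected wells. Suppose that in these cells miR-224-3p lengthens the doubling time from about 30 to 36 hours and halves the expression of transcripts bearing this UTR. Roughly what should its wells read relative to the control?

A cell in one of these wells attaches overnight and then takes up lipid complexes carrying plasmid and mimic over several hours. Both groups meet the same lipid and nucleic acid load, so the stress of transfection is shared. The mimic loads into Argonaute in the cytoplasm while the plasmid still has to reach the nucleus and be transcribed. Most reporter transcripts therefore emerge into a cell where repression is already under way, leaving little luciferase made beforehand to mask the effect. The cell is still in that state at 24 hours, when the reagent lyses it.

Meanwhile, the cell carrying miR-224-3p divides more slowly, and with no second reporter for normalisation, fewer cells could pass for repression. Over 24 hours, control cells multiply by 2^(24/30), or about 1.74, while mimic-treated cells multiply by 2^(24/36), or about 1.59. The ratio is 0.91, a deficit of only 9% even if slowing begins immediately. The effect on light output may be smaller still, because slowing takes time to develop and division shares out existing plasmid without copying it. To halve the signal through cell number alone, the mimic would have to do more than stop growth completely, which is far beyond the stated change.

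The miR-224-3p wells should read roughly half the control after background subtraction, about 0.45 to 0.50, with 0.5 × 0.91 giving 0.46 if the full growth difference carries through. Nearly all of that fall reflects repression of the reporter, so the assay is suitable as planned for deciding whether to follow up this microRNA.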